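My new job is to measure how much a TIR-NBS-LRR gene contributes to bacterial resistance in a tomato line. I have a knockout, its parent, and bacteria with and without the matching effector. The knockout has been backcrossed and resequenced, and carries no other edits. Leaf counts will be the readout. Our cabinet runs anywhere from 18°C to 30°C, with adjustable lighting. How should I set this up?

Off-target edits would be the obvious concern, but the resequencing covers those.

I'm inferring one part's worth from an output that other parts may also produce, and any substitute will shrink the apparent loss. Annexin A2 on cultured cells is trimmed by two proteases, so inhibiting either leaves a similar fragment and makes that enzyme seem irrelevant. Tomato has many receptors, and one could likewise make mine look useless.

Columbia Arabidopsis suggests where to look. Its RPS4 knockout can be resistant at 22°C and fully susceptible at 24°C, partly because the accession-specific SNC1 compensates when cooler. Labs report mixed results, and tomato may differ entirely. I'll pilot 22°C, 24°C and 26°C at fixed light and humidity, giving both genotypes both strains. I'll use a temperature where the parent stays protected, repeat any gap, and attach the tested temperatures to any null result.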